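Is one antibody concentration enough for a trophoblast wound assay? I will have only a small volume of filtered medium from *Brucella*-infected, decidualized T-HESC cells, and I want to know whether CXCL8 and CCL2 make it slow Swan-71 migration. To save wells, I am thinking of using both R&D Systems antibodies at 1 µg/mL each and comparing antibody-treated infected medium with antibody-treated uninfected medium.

**Best answer:** That comparison could make two slowed groups look like a recovery, or lead you to discard chemokines that matter. At 1 µg/mL each, these antibodies slow control cells and do not rescue the others. At 0.5 µg/mL each, they restore closure. The favored, though unproven, explanation is that cells need some chemokine and suffer from too much.

Spend your scarce medium on the pair at 0.5 µg/mL each. Run both media with and without antibody, and call it rescue only when closure returns to that of antibody-free uninfected medium.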